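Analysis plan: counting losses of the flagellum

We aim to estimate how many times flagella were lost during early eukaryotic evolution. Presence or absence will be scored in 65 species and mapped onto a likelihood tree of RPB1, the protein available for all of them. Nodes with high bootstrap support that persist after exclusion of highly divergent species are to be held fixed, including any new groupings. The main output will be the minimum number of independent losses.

The loss count will rest on closely spaced ancient nodes estimated from just one protein. In RPB1 trees of this depth, some of the slowest sequences can form an unexpected clade with high support that persists without the divergent species. If such a clade joined lineages lacking flagella, it could turn several losses into one. We will therefore tighten the rule for fixing nodes.

1. Before mapping the trait, we will list all unexpected clades. Independently established groups will be kept as usual.

2. For each listed clade, we will seek the same grouping in other genes where its members are not unusually slow, together with shared indels or intron positions. This step decides acceptance. Markers confined to RPB1 cannot rule out lateral transfer, while a lack of markers is only slight evidence against a group.

3. To assess rate, we will represent each lineage by its shortest-branched sequence and score all sequences for unique substitutions at otherwise invariant positions. Suspect members will enter individually to avoid mutual masking, and near-equal scores will be tied. Support will be distrusted if all members fall among the slowest. Other outcomes will not waive step 2.

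4. Uncorroborated clades will be treated as unresolved. We will count losses by parsimony, disallowing regain, across their alternative resolutions, including the RPB1 arrangement.

Is this certain to yield the right count? No. The ranking shows whether a group tracks rate, but cannot show that it is false or why it forms. Other genes may carry too little signal, leaving a real clade unconfirmed. Nor is it established whether concatenated genes or profile mixture models escape the pattern, so neither will be assumed to cure it.

We will report a single number if all resolutions agree. Otherwise we will report the range and name the unresolved nodes responsible.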